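An analyst would naturally assume that the clear plasma on a blood-separating strip is uniform. For unknown reasons, however, much more protein is recovered right beside the red cells. If one strip is cut there and another further along, identical blood seems to differ.

Molecular biologists meet a similar difficulty when they gauge a DNA replication origin by measuring new strands at one nearby point. That point lies on a peak, and a deletion that draws it toward the summit makes the origin look stronger. In both cases, a change in where one looks is credited to the thing being studied.

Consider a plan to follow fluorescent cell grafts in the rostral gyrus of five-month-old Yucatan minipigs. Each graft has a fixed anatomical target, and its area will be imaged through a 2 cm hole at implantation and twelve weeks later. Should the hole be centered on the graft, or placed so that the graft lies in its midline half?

The two areas are comparable only if the hole exposes the same tissue twice. Otherwise, whatever has slipped outside the boundary is scored as lost. The hole corresponds to the cut piece or the measured point, and skull growth is what moves it. A partly covered graft would seem to be dying back. Unlike a strip, the skull cannot be sampled consistently by measuring from an edge, because the edge itself changes.

Choose the second placement. In these young pigs, remodeling bone covers the lateral cortex within 1–3.5 months, while medial cortex remains exposed. The fate of the center is uncertain, and no safe margin in millimeters is known. Shift the hole laterally so that the graft lies medially within it, leaving room for the objective and avoiding the sagittal sinus. Map the graft against cortical vessels. At reopening, follow those vessels and extend the lateral rim before recording any missing portion as dead.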